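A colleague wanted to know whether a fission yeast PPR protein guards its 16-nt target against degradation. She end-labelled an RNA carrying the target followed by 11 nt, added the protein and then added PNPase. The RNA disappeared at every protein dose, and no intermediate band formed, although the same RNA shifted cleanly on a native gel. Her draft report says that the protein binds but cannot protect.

That conclusion is premature. The 11 extra nucleotides may let PNPase get started and then run through the occupied site. She should repeat the digest with an RNA whose 3′ hydroxyl lies 0–1 nt past the target, and compare the remaining intact RNA with a lane containing protein but no enzyme. Survival should vanish with BSA or a nonbinding RNA. Locating the protein's edge is a separate job for Dis3 on tailed RNA.

Tails do not defeat every protein, and labs report differing outcomes, so she should test both ends side by side.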